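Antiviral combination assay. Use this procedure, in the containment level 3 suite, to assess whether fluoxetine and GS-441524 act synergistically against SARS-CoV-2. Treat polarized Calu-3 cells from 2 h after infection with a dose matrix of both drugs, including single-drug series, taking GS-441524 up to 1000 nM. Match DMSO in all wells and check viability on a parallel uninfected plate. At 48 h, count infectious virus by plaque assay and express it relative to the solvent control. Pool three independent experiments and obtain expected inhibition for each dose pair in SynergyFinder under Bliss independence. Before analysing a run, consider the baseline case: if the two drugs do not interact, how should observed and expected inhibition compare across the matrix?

Let's write down what Bliss assumes: the fractions of virus remaining multiply. If one drug leaves 50% and the other leaves 40%, we expect 20% remaining, or 80% inhibition. Now, what else differs between the wells we compare? DMSO is matched and toxicity is checked. Combination wells carry both drugs into the plaque assay, but the dilutions needed for counting should leave them far below active concentrations.

The solvent control deserves a closer look, because its error does not fully cancel. It enters the observed surviving fraction once and the predicted fraction twice. In our example, a control reading 10% too high gives about 82% observed inhibition against 83.5% expected. That can tilt a whole run slightly, but random error of this size cannot produce substantial synergy that recurs across independent experiments.

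We should also ask whether the control has stopped growing by 48 h while treated wells are still catching up. That would understate each single drug's effect and could flatter the combination. Multiple replication cycles alone do not cause this, since independent reductions per cycle still multiply. We would need a pronounced plateau that hides much of the single-drug activity. Nothing given establishes that, and graded single-drug curves without a long flat shoulder would be reassuring. If the controls show extensive cell loss or a known plateau, an earlier harvest would check it.

So, with no interaction, we expect observed inhibition to match the Bliss prediction across the matrix, with small deviations of either sign and a mean synergy score near zero. Where either drug alone approaches complete inhibition, both values will sit near 100% and tell us little. Evidence for synergy would be a reproducible excess over neighbouring, non-toxic dose pairs in the partially inhibitory range.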